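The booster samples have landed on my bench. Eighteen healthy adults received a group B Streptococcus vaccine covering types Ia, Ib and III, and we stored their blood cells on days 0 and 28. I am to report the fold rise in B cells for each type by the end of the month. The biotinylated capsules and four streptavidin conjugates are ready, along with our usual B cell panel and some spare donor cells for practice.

A rushed count would probably put day 0 too high and flatten the fold rise. These capsules are sialylated, and some B cells seem to catch them with Siglecs. My dump won't remove B cells, my decoy has no sugar, and both colours of a probe will stick equally well.

So after viability dye, Fc block and surface staining, I'll add unlabelled anti-Siglec-9 at 10 µg/mL. There is no settled timing, so I'll start with 15–20 minutes on ice and leave it in. The multimers follow at around 2.5 µg/mL for 30 minutes on ice, then a wash.

Each type gets its own colour pair, with a spare pair for background. A cell counts only when those two colours are on and the other two are off. Broader binders get their own column.

The support for blocking is thin, so I'll first split the practice cells and see whether it reduces broad binders while sparing single-type ones. I can't fix this afterwards with a multiplier, so both visits get blocked.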